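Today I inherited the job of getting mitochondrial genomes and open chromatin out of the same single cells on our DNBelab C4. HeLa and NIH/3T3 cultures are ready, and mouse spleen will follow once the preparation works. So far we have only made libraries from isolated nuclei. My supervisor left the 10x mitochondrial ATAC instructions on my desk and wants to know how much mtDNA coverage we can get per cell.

Isolating nuclei throws away most mitochondria, so I need fixed whole cells. I could copy the formaldehyde step, but on C4 it tends to yield less than one mitochondrial fragment in five. The suspected cause is crosslinked protein blocking PCR in the droplets. Methanol makes no crosslinks and should multiply that share severalfold while sharpening the signal at transcription start sites. That is the change to make first.

I will suspend washed cells in 1 mL of prechilled absolute methanol and leave them on ice for 10 minutes. After a cold PBS rinse, they get another 10 minutes on ice in buffer containing 0.1% NP-40, with no Tween-20 or digitonin, then three washes and tagmentation.

Mixing my two lines gives me a leakage test, where I want under 1% of mtDNA from the wrong species. I will sequence nuclei to similar depth for comparison, and report coverage after masking nuclear copies of mtDNA.

The case for methanol is still narrow, and lighter formaldehyde fixation remains an open question. Spleen will need its own yield check.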